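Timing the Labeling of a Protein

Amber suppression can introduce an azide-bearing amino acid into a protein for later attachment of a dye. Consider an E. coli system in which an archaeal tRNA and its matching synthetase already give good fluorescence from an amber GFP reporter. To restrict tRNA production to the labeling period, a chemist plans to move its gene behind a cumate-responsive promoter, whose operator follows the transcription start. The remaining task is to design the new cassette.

Insert a hammerhead ribozyme between the operator and the mature tRNA, with its cleavage site immediately preceding the tRNA's first nucleotide. Allow no linker, and match its 5′ arm by base pairing to the start of the tRNA. The transcript can then shed its operator. A direct fusion relies on RNase P for this trimming and may yield no functional suppressor at all. Whether a natural leader would suffice is unknown. Rescue also needs confirming for this particular tRNA, so measure induced and uninduced GFP with an active ribozyme, an inactive one and none.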